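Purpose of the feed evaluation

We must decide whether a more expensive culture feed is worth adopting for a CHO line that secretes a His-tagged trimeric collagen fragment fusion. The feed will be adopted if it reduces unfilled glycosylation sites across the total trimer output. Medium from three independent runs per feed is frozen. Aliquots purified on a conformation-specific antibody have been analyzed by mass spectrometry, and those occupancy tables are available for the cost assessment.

Basis for the decision

The existing tables cannot settle the choice. If the antibody preferentially retains well-glycosylated molecules, a poor feed could look as good as a better one. Occupancy may be overstated by about 20 percentage points or more, including at positions distant from the binding site, and all replicate runs would share that error.

We will therefore rank the feeds using trimer recovered through the tag.

1. Thaw medium from each run, sending half to nickel resin and half to the antibody.
2. Separate trimer from smaller species in the nickel eluate by size exclusion, and confirm its size by native electrophoresis.
3. Process all samples alike, calculating vacancy as the unglycosylated peptide's share of the total signal for its site.
4. Compare feeds, and separately routes, at individual sites against run-to-run variation.

Adoption will require a fall in vacancy in tag-purified trimer that exceeds this variation. Little is known about how widely the antibody effect occurs, so the paired values, labeled by route, will establish whether it applies to our product.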